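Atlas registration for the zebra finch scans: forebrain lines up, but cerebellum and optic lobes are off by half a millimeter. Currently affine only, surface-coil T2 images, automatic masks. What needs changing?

You most likely need a nonlinear step, but fix the intensity bias and masks first. Surface-coil falloff lets the bright forebrain dominate the fit, and automatic masks often clip the dimmer cerebellum and optic lobes. Nonlinear warping would only amplify those errors.

Run N4 bias correction, regenerate the masks and inspect them in all three planes. Edit by hand where needed, matching the atlas's brainstem cutoff. Then repeat the affine on two or three birds. If the error disappears, you're done. What remains is probably real shape difference, especially if the atlas came from fixed brains.

For that, run rigid, affine and then SyN in ANTs, with mutual information for the linear stages and cross-correlation for SyN. A gradient step of 0.1 and a radius of about 4 voxels are reasonable starts. Use mutual information throughout if the contrasts differ greatly. Check that settings in millimeters suit a finch, particularly N4's spline distance, where I'd try 5 to 10 mm.

Judge the result on landmarks such as the cerebellar folia and tectal outline, aiming for about a voxel, and check the Jacobians for extreme stretching. If individual birds still fail, build a study template and register that to the atlas once, guided by manual labels for the cerebellum and optic lobes.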